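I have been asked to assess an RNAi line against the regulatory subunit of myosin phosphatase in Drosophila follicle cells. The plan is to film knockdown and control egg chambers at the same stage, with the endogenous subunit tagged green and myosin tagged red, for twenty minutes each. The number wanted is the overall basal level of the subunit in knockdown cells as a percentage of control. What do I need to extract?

With this protein, my first thought is whether averaging will discard something I need. It would if I were asking about pulses or delays, since the phosphatase oscillates at the myosin patch while the basal mean stays close to level. But I have been asked for the overall basal level, and the mean over the basal outline measures exactly that.

My steps will be these.

1. I will mount both genotypes alike and use identical laser power, exposure and detector settings, checking that the controls do not saturate. Both groups will be imaged in each session.
2. I will choose the basal plane by the same criterion throughout and outline cells without relying on the green signal. Otherwise I might overlook the dimmest knockdown cells.
3. I will estimate background, including autofluorescence, from chambers lacking the green tag. Leaving it in would make the knockdown look weaker than it is.
4. I will take the mean green intensity within each complete basal outline and subtract that background.
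5. I will check bleaching and average over the same early stretch of every movie. I will leave the values in intensity units, because dividing each trace by its own mean would erase the difference I want.
6. I will average the cells within each egg chamber and keep track of which female it came from, since neighboring cells are not independent replicates.
7. I will calculate 100 × (mean of knockdown chambers) / (mean of control chambers), with a confidence interval that respects that grouping.

The figure should show one point per chamber, with the axis labeled as mean basal intensity. Matched acquisition and sound background subtraction deserve most of my effort here. I will go ahead with whole-cell basal means and report the percentage remaining.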